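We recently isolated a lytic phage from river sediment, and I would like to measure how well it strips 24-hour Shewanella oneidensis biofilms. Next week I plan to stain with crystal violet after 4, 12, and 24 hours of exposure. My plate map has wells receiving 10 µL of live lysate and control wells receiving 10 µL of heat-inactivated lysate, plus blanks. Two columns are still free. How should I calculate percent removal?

Grow biofilms in those spare columns, give them 10 µL of plain medium, and make them your denominator at every time point. Inactivated lysate can boost biofilm, so your current control could credit the phage with removal that never happened or obscure an increase.

Using blank-subtracted averages from each run, calculate removal as 100 × (1 − live/medium). Keep the heated wells as their own treatment, and report their change as 100 × (heated/medium − 1). Experience elsewhere is mixed, so check whether that change is near zero for your lysate.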